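Paired chemical switches are meant to control two protein interactions independently in one cell. One uses a plant hormone receptor, and the other a version engineered for a new chemical. At high doses, however, the hormone trips both, probably because the engineered pocket still binds it weakly.

A related difficulty arises when an enzyme is disabled to test whether its chemistry inhibits yeast growth. Heavily expressed, the mutant inhibits growth too, probably through residual catalysis. In each case, an activity presumed gone still produces an effect.

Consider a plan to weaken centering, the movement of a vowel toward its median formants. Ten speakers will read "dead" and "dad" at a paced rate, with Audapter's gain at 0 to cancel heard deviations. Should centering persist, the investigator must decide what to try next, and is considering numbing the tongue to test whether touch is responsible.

Moving on to touch presumes that hearing has been eliminated. The clamp corresponds to the altered protein, and persistent centering to the response that ought to have disappeared. Speakers might still be steering by deviation that survives, probably through imperfect formant estimation and filtering. Unlike the protein cases, there is no dose to lower, so the remainder must be measured.

Gain 0 can leave about half the measured deviation, although this is known for only one implementation and audibility is untested. The next step is therefore to track microphone and headphone recordings independently offline, since logged shifts show only requests. Calculate each speaker's ratio of mean heard to mean produced distance from the median, at 5–30% and 40–60% of the vowel. Hearing remains a candidate unless heard deviation is negligible from the early window onward.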